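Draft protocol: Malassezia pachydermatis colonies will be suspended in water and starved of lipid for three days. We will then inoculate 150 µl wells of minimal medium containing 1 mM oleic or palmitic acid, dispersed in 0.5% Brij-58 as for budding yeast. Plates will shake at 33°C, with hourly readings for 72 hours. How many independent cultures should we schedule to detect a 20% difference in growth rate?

Comments: The replicate number depends on the scatter among growing cultures, and this draft assumes that a dispersant adopted from another species will allow growth. When that assumption fails, every treatment sharing the dispersant fails together, and replication only makes the false negative more convincing.

Expect that here. Brij-58 serves Saccharomyces synthase mutants, but supports no growth of starved M. pachydermatis or M. furfur on either acid. The reason is unknown, and the evidence is thinner for M. pachydermatis. You could spend weeks of reader time with no rates to compare, or fit curves to faint growth that may be living on leftover lipid. Both acids support efficient growth in 1% Tergitol NP-40, so revise the schedule:

1. Dissolve each acid at 10 mM in warm 10% Tergitol NP-40 (not Nonidet P-40) and filter. Rewarm the palmitic stock before diluting tenfold.
2. Confirm your strain's behaviour in both detergents, with and without palmitic acid. Only Tergitol with the acid should give growth.
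3. Run three independently starved pilot cultures on both acids in Tergitol, and calculate the final replicate number from their variation.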